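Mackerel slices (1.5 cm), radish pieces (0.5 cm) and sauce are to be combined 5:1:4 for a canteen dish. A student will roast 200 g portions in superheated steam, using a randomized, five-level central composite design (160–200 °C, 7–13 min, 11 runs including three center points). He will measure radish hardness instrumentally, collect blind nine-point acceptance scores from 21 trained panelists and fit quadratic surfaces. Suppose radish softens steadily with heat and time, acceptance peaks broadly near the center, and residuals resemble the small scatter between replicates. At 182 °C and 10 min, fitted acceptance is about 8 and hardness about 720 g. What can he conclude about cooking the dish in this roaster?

He can conclude that about 182 °C for 10 minutes is a good working setting for 200 g portions of this recipe in this roaster, giving panel acceptance of about 8 out of 9 and radish hardness of about 720 g. Because the peak is broad, small departures in temperature or time should make little difference to acceptance.

The design supports this reading. Five levels of each factor allow curvature to be estimated, randomization guards against drift between runs, and blind scoring keeps knowledge of the settings out of the ratings. Eleven runs might seem few for a quadratic with six coefficients, since only five residual degrees of freedom remain. That would matter if the surface fitted poorly or the chosen setting lay near the edge of the tested region. Here the residuals resemble the small replicate scatter, and the setting is almost on the center point of 180 °C and 10 minutes, which was cooked three times. The prediction therefore rests on nearly direct measurement.

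The two responses also show that softer radish does not always mean a better dish. Hardness keeps falling with heat and time, whereas acceptance rises and then declines, so 720 g describes the texture at the preferred degree of cooking. He can reasonably adopt 180–182 °C for 10 minutes as the standard for these portions.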